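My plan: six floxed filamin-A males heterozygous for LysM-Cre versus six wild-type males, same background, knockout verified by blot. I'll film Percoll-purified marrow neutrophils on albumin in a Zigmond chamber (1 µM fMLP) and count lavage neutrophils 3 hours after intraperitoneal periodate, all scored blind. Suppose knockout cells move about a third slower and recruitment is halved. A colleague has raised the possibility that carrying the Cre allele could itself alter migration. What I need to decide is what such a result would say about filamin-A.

Only the knockouts carry Cre, so could it account for the difference? LysM-Cre replaces one lysozyme M copy, leaving the other working in these heterozygotes. Lysozyme is not part of the motility machinery, and one copy of this driver generally leaves neutrophil migration close to normal. It would have to cut speed by a third and recruitment by half, which is implausibly large. Filamin-A, by contrast, crosslinks actin, its loss is verified, and the purified cells show a defect consistent with the lavage counts.

I would conclude that filamin-A is needed for normal neutrophil speed in response to fMLP, and that its loss from myeloid cells roughly halves early peritoneal recruitment.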